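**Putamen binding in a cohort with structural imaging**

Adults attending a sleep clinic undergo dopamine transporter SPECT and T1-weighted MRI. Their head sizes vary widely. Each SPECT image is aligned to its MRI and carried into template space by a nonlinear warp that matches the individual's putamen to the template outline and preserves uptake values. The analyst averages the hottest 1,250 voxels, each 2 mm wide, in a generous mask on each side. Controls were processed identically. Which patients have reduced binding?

The usual fixed count is appropriate here. Divide each side's mean by reference uptake, subtract 1, and compare the lower of the two binding ratios with the limit derived from the controls.

A fixed count causes trouble when registration is purely affine. Such a transform multiplies all volumes by one factor, its native-to-template determinant, DET. Since striatal volume rises only as about the 0.4 power of intracranial volume, people with small heads arrive in template space with unusually large striata. The count then samples only the hottest core and exaggerates their binding. In those pipelines, multiplying the count by DET^0.6 removes much of the error.

In this cohort, however, the nonlinear warp brings each putamen itself to template size. The 1,250 voxels therefore cover about the same anatomy in everyone, whatever the size of the head. Scaling the count would make the sampled extent differ between people for no reason. Inspect the registrations as usual, keep the count at 1,250, and proceed with classification.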